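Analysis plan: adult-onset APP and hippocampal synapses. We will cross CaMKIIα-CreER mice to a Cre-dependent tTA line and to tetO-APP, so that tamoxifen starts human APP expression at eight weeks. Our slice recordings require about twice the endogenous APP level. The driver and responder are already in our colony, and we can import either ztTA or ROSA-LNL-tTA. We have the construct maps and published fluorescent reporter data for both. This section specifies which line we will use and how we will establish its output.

The usual choice would be ztTA, for its strong CAG promoter and better reporter performance, but neither guarantees expression in a different cross. Failure at any step can abolish output. With neuronal CreER and tetO-APP, ztTA can yield no detectable transgene, whereas ROSA-LNL-tTA gives roughly two to three times endogenous APP. We will therefore import ROSA-LNL-tTA. Because this preference rests on narrow evidence, colony expansion will wait for a pilot.

We will breed about four mice per group: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. Tissue will be collected two weeks after induction.

First, we will establish whether any human APP is present, using 6E10 alongside a known positive lysate. We will then measure total APP with Y188, dividing each APP/GAPDH ratio by the nontransgenic mean ratio. A value of 1 means no added protein. Untreated triples will measure leak.

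Breeding will expand if induced triples reach about twofold with negligible leak. If transgene is absent, we will check stop-cassette excision and tTA transcripts.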